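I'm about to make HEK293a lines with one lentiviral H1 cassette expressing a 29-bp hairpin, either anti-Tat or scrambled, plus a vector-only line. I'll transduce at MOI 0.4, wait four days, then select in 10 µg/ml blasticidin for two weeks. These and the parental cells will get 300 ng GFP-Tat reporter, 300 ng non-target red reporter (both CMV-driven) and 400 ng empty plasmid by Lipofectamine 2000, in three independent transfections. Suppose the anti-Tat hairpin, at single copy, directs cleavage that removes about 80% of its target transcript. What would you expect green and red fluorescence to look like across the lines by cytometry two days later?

My first expectation is that green drops by about 80% in the anti-Tat line alone, with red unchanged. Could the integrated vector, or just making a hairpin, dim reporters regardless of sequence? At MOI 0.4, most selected cells carry one copy, which is unlikely to saturate the silencing machinery or compete with many CMV plasmids. Any general effect would also lower red and appear in the scrambled or vector-only line, so it couldn't pass for Tat-specific silencing. So the simple reading holds. Among red-positive cells, expect anti-Tat green at roughly 20% of control, similarly bright green in scrambled, vector-only and parental cells, and comparable red in all four.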